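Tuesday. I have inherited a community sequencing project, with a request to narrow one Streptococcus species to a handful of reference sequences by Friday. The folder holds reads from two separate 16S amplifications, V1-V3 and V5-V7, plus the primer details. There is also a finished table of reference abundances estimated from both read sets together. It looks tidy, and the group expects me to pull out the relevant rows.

Two separate PCRs feed that one table, and each has its own bias. The model expects a reference to contribute equally to every region it amplifies. If my species overamplified in one, the fit could cover the surplus with references predicted to amplify only there. Read errors could bring in near matches too. I therefore can't treat those rows as the overlap of two lists. Combining usually helps, but for this species I need to compare.

I'll build the database for our primers and read length, allowing two mismatches per primer. Then I'll drop reads below 0.01% of their region's total and exclude references that match a region's primers perfectly but have no reads there. I should look at depth, since a shallow library could eliminate something rare and real.

The essential job is three reconstructions of the whole community under the same settings: V1-V3 alone, V5-V7 alone and both together.

From each, I'll collect every group of indistinguishable references classified as my species. Taking just the largest would be a mistake, because divergent gene copies or errors can scatter one organism across groups. I'll split each group's frequency equally among its members, normalize within the species to get p, and calculate exp(−Σ p ln p). That gives the effective number of candidates.

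The run with the smallest value supplies my working list, and all three values go in the report. If the combined run loses, I'll compare the species' counts between regions and look for added references that amplify in just one.

Picking the narrowest run isn't a validated rule, so I'll check its candidates against both read sets and ask whether we have an isolate for full-length Sanger sequencing. I'll also mention that none of these runs can find a sequence the database lacks.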